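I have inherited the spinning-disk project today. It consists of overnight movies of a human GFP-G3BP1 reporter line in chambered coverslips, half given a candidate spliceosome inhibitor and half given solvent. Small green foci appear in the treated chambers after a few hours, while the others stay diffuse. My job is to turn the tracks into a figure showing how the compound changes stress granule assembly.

The solvent trace sits at zero, so these movies could never show a decrease. Yet a decrease is what I should expect from a splicing inhibitor. My priority is therefore a new run with four chambers: solvent and compound, each with and without 0.25 mM arsenite for the last 30 minutes.

I will stagger pretreatments, say 6 and 24 hours, because granules may shrink long before they vanish. I need both granule area and the percentage of positive cells, with areas nested within independent experiments. Any effect must hold with a mechanistically different inhibitor, with SF3B1 knockdown, and with thapsigargin as the stressor.

Before that run, I should identify the existing foci. G3BP1 enters other assemblies, as do TIA1 and poly(A) RNA. Using arsenite granules as my positive control, I will do three things.

1. I will fix chambers, stain for eIF3b, eIF4B and RPS6, and score each by line profile.
2. I will film 30 minutes in 100 μg/ml cycloheximide, which dissolves canonical granules by holding mRNA on polysomes.
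3. I will pretreat with 5 μM ISRIB for 3 hours, and blot parallel wells for phosphorylated and total eIF2α.

Missing markers, resistance to both drugs and flat phosphorylation would match madrasin puncta. No single test decides, since noncanonical granules can lack eIF3 or bypass eIF2α. For now my label is "stress-like granules".

If assembly drops, cytoplasmic mRNA depletion is the likely cause. I will check that arsenite still raises eIF2α phosphorylation, that cytoplasmic FISH signal falls, and that washout restores granules. Ethynyluridine labeling will reveal any transcription block, which also suppresses them. Transfected mRNA should rescue partly, but it induces granules itself, so I need transfected chambers without arsenite.

These conditions rest mostly on one cancer line, so I will titrate in ours. Today I can claim only that the compound induces G3BP1-containing puncta.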